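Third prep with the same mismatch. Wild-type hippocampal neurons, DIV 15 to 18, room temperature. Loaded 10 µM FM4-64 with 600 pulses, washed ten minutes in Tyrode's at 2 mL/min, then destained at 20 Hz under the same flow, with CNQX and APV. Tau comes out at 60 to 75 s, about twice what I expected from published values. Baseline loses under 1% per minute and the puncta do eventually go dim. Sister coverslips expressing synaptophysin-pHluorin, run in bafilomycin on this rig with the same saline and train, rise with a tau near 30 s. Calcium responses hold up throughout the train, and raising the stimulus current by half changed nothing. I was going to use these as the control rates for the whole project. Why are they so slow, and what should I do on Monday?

My best bet is that dye clearance is limiting your rate, and that you need a dye scavenger flowing during the train. The pHluorin and calcium results suggest that stimulation and fusion are fine, and your baseline rules out significant bleaching. However, pHluorin reports the moment a vesicle opens, whereas FM4-64 must also leave the membrane before it is retrieved. It comes off slowly, and even fast flow removes only dye already in solution. Losing half the dye per fusion would roughly double tau. This may not hold in every preparation, so test it in yours.

The next candidate is the fit, since a slow tail or poorly defined plateau can inflate tau. Less likely, your load labels a different mix of vesicles from the pool that pHluorin reports.

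On Monday, I'd do this:

1. Destain sister coverslips under your usual conditions and with 1 mM ADVASEP-7 or Captisol flowing through the wash, baseline and whole train. Using it only in the wash can't clear dye exposed later. Run three of each. If tau falls towards 30 s, clearance was the problem.
2. Try FM2-10 at about 100 to 200 µM, also with scavenger, since it leaves membranes much faster. Matching rates suggest that clearance is adequate. Faster loss would point to FM4-64 still being retained.
3. If so, time the washout of fluorescein at the imaging position. If it takes more than a few seconds, reduce the bath volume or aim a local perfusion pipette at the field.
4. Refit the existing traces with local background subtracted and the plateau fixed at the fully destained level. Compare half-times too, and check that the trains lasted long enough, ideally three taus.
5. If both dyes are slow, load FM4-64 into the pHluorin cells and image both in the same boutons. That removes differences between transfected and untransfected terminals. A persisting gap makes a shorter load, say 100 pulses, worth testing.

Don't adopt these as control release rates yet, because a clearance bottleneck could hide a real phenotype. If the scavenger works, use it throughout the project and collect new controls, since rates with and without it aren't comparable. If tau stays put, you can still report it as a destaining rate against same-day controls, with pHluorin in bafilomycin as your main measure of exocytosis.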